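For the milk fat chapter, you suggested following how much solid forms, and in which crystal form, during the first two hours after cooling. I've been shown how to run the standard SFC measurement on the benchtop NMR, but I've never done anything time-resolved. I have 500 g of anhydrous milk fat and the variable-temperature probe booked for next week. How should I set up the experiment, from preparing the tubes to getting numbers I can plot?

Melt each tube, cool it quickly, and leave it in the probe while the instrument automatically records free induction decays (FIDs), each followed by a CPMG echo train. The standard SFC routine keeps too little of the decay to tell you about crystal form.

1. Melt about 50 g at 60 °C, mix well, and filter if cloudy. Fill 10 mm tubes to one height, within the probe's temperature-controlled region, and cap them.
2. Plan triplicates at 5, 15 and 20 °C. Nine runs take about three days.
3. Let the probe settle for at least 30 minutes, run the daily check, and verify the temperature with a thermocouple in a dummy tube of fat.
4. Hold each tube at 80 °C for 15 minutes to erase crystal memory, then at 60 °C for 10.
5. Plunge it into a stirred bath at the target temperature, calling that time zero. Wipe it dry and transfer it after a fixed interval, typically two to three minutes, chosen from the dummy's cooling curve.
6. Record every 30 seconds for 20 minutes, then every two minutes. Start with four scans, a 2 to 3 second recycle delay and fixed gain, sampling about every microsecond for 100 µs, then collecting echoes through the liquid decay. On a final sample, check that doubling the delay leaves the result unchanged.
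7. Calculate SFC as 100 × f(S − L)/[f(S − L) + L], where S and L are the signals at about 11 and 70 µs and f is your calibration factor. Plot the mean and standard deviation against time, and report the time to half the two-hour value.

Expect α first at the colder temperatures, followed by β′, often giving a two-step curve. Avoid fitting one function per phase, because the α Gaussian can absorb β′ signal. Fit the whole decay by non-negative least squares, using ranges of Gaussians for α (only 11 to 13 µs), damped sincs plus fast exponentials (17 to 45 µs) for β/β′ together, and slower exponentials for semisolid and liquid. Plot each class's share as semi-quantitative. These cocoa butter ranges may not suit milk fat, so confirm the assignment by X-ray diffraction at early and late times, or use DSC as supporting evidence.

Rehearse the automated acquisition this week. If it won't work, manual SFC readings every few minutes will still give you the growth curve.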